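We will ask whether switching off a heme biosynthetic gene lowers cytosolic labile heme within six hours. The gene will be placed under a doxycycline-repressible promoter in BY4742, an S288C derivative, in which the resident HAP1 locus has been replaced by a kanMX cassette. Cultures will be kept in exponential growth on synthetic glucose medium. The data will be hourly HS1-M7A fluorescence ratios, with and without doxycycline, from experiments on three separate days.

M7A will be the reporter. It can be too empty to show a decline when cells have functional Hap1, and in that case HS1 is worth testing in its place. Our cells have no Hap1. BY4742 already carries the defective S288C allele, and deleting it barely changes occupancy. The background should therefore give the familiar 20-60% for M7A, with HS1 close to saturation.

Each day's experiment will include the routine references. Cells grown for 14-16 hours in 500 μM succinylacetone will define R_empty. Cells held for 30 minutes at 30 °C in 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, and then washed, will define R_full. Every eGFP/mKATE2 ratio R will be expressed as (R − R_empty)/(R_full − R_empty).

The outcome will be the difference in occupancy between treated and untreated cultures at each hour, paired by day because baselines vary. We will not convert it to concentration, which would require assumptions about affinity and oxidation state. A reproducible drop in M7A occupancy will be read as a fall in labile heme.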